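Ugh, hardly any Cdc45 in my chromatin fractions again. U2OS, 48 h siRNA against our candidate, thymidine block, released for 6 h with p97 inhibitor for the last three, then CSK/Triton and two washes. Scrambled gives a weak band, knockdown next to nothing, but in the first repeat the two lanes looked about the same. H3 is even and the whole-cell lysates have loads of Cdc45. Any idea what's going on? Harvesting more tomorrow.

Most likely your control is so close to the detection limit that prep variation decides the result, so I wouldn't call the knockdown yet. Only a small fraction of Cdc45 is on chromatin, and even H3 doesn't show that you've retained it.

I'd suspect loss during extraction first. Tomorrow, use CSK with 100 mM NaCl and 0.1 to 0.2% Triton for 5 minutes on ice, wash once without detergent, and time every tube identically. Digest the pellet with Benzonase and load two to three times more. Keep the wash and blot it too.

Timing is next. By 6 hours many forks will have terminated, so you're relying on the inhibitor to hold CMG there. If you can spare dishes, harvest at 2 hours and at 6 hours with and without fresh inhibitor. A strong early band with no boost from the drug at 6 hours points to failed trapping, while weak bands throughout point to the prep or blot. Probe for a GINS subunit and MCM2 as well.

Give a parallel well 10 µM EdU for the last 30 minutes and check knockdown in each repeat, since poor release or variable depletion could also explain the disagreement. If the band stays marginal, immunoprecipitate GINS from nuclease-treated lysate and blot for Cdc45.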